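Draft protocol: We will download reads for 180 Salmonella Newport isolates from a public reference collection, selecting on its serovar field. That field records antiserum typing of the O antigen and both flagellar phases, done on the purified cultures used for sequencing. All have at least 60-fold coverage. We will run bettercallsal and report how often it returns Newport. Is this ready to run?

Comments: Thin coverage is the obvious worry, but 60-fold is ample.

The plan also scores a tool against names that someone else assigned. When such names are stored software predictions, they may not reproduce locally, for reasons still unknown, and the tool under test gets blamed. Precomputed SeqSero2 calls would therefore need rerunning, with conflicts settled by antigen-gene trees and genome clustering.

That problem requires a computed label, however. These labels come from agglutination of the very cultures that were sequenced, which is the conventional standard for judging a serovar predictor. Go ahead as drafted.

1. Select the isolates on the recorded serovar.
2. Run bettercallsal on their reads.
3. Report the number called Newport divided by the number tested.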